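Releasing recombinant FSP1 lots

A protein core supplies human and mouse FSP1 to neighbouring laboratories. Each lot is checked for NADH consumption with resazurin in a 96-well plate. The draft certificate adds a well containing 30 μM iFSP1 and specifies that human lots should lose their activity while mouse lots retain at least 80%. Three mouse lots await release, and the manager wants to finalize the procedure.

This certificate would fail good mouse protein. Despite its human specificity in cells, iFSP1 inhibits purified mouse FSP1, with an IC50 near 13 μM against 0.33 μM for human. At 30 μM, expect only about 30% and 1% of activity to remain, respectively. Move the identity well to the geometric mean of the IC50 values, about 2 μM, where roughly 85% and 15% should remain. These estimates have limited support, so titrate verified lots of both enzymes at the release assay's substrate concentrations, and derive the acceptance limits from those curves.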